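Strict trimming can discard about a quarter of a set of RNA sequencing reads, yet help the assembler SOAPdenovo-Trans recover more genes. The gentle trimming that suits other assemblers probably leaves errors that it handles badly, so a comparison on gently trimmed reads undersells it.

The DNA repair enzyme APE1 offers a bench equivalent. In standard buffer it cuts ordinary baseless sites, but scarcely touches those carrying a peptide. For unknown reasons, low magnesium and mild acidity let it cut them slowly. In both cases, an apparent inability depends on a setting that was chosen for something else.

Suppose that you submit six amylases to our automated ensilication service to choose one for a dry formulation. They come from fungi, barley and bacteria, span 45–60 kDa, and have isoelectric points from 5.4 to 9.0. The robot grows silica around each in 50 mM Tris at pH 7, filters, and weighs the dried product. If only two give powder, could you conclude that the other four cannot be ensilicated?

The amylases are as varied as the assemblers or DNA sites, and our Tris is their common default. It favours basic proteins. Acidic or near-neutral ones can leave the filter practically bare, even when fused to a basic domain, probably because silica's negative charge gives them little attraction. If your failures have the lower isoelectric points, suspect that the screen has sorted by charge, and that your best enzyme may be among the rejects.

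Before dropping any, request 1 mL trials at 1 mg/mL in 50 mM glycine at pH 7.4, with pH monitoring. Capture can be nearly complete in glycine, but its record is short, so include Tris with and without 20 mM calcium chloride. We discourage magnesium, which can add precipitate while most protein escapes. Solid alone is therefore a poor score. Have the reactions spun after one hour and washed, and choose each enzyme's buffer by how little protein remains in the supernatant and wash.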